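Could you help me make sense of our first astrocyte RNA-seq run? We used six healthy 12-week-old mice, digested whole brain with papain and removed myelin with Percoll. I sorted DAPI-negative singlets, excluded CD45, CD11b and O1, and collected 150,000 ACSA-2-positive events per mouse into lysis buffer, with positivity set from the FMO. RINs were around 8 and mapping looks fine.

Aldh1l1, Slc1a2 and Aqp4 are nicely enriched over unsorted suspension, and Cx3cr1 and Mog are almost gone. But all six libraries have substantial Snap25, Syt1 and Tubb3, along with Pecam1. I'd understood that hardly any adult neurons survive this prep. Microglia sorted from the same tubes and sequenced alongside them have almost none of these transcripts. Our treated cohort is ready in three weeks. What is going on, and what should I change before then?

My best bet is that your gate includes ACSA-2-intermediate (dim) events, which bring in both neuronal and endothelial RNA and aren't targeted by your exclusions. An FMO only defines background, and neuronal fragments carry RNA and pass as DAPI-negative singlets even when few neurons survive. Your clean microglia argue against free RNA or library contamination.

I'd address these causes in order:

- The gate is too generous. Draw separate bright and dim gates, view each on forward versus side scatter, and use their different profiles to place the boundary. Sort only the bright population, keeping your current exclusions. This alone can leave both signals very low. For extra stringency, add calcein AM and a permeant DNA dye such as DRAQ5 to require live, nucleated events.
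- Endothelial cells are getting through, possibly stained via attached astrocyte endfeet. Add CD31 to the dump channel if Pecam1 persists in the bright gate.
- Some neurons do survive. Small cerebellar granule cells are the main candidates and can express the antigen, ATP1B2. Look for Gabra6 in your existing data, and remove the cerebellum if your question allows.
- Neuronal fragments are stuck to real astrocytes. Gentler trituration, DNase and an extra wash may help, although some signal will remain.

In your saved sort files, check whether the dim share of collected events tracks Snap25 and Pecam1. Then, this week, run a pilot on two spare mice. Collect your original gate alongside bright and dim fractions, plus bright events with the new dyes and CD31 exclusion. Sort equal numbers, around 10,000 to 20,000, into lysis buffer and run qPCR for Slc1a2, Snap25, Syt1 and Pecam1 against unsorted suspension. Put some of each on a slide too, since the RNA could come from fragments or whole cells.

If the contaminants concentrate in the dim fraction, tightening the gate is your main fix. If they only fall with the extra stains, keep the full panel. You may lose some dim astrocytes, but 20,000 to 50,000 clean cells are ample for a low-input library.

Should Snap25 stay high even in bright, nucleated cells, fall back on sorting SOX9-positive, NeuN-negative nuclei, which costs you cytoplasmic RNA and needs its own pilot.

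Whichever you use, process fresh controls alongside the treated mice with the same gating criteria, because these six libraries won't be comparable. Check that treatment doesn't shift ACSA-2 staining. I wouldn't rely on computational subtraction, as treatment could change the amount of debris and mimic differential expression.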